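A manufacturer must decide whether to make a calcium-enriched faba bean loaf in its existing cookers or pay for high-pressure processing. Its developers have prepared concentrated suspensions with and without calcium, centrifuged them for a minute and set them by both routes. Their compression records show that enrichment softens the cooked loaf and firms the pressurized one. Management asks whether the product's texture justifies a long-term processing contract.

The contract should wait until the softness is explained, since a cheap mixing change might reduce it. Calcium can turn a concentrated suspension into a weak gel from which brief centrifugation fails to clear air. Bubbles coalesce during cooking and contract under pressure, so hardness partly ranks the processes by their treatment of air.

Photograph sections through all four kinds of loaf, and measure their storage modulus, G′, at 1 rad/s, using a roughened plate and a strain within the linear range. A cooked loaf that gains voids but keeps its G′ probably has defects, although coarse aggregation may contribute. One that loses both G′ and hardness without voids plausibly has a weaker network. Gains in both support reinforcement, but weigh any expelled liquid, because a 10% mass loss can raise 15% protein to nearly 17%.

Where voids appear, cook a batch degassed before the calcium is gently added. This approach has not been validated, so confirm that it reduces the holes. If hardness then meets the specification, the existing cookers may suffice.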